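When you use estradiol induction to test whether a transgene modifies a plant stress response, the inducer itself can change your readout. In Arabidopsis seedlings accumulating the metabolite MEcPP through dexamethasone (DEX)-induced HDS silencing, pretreatment with 30 μM β-estradiol dampens induction of the unfolded protein response markers BiP3 and spliced bZIP60. Comparing one transgenic line with and without estradiol would wrongly credit that drop to the transgene.

The suppression needs neither the transgene nor its XVE activator, since it occurs in the parental line lacking both. Its mechanism is unknown. Routine checks give no warning: the tagged protein is induced, HDS protein falls, and MEcPP accumulates as usual.

In this system, expect the suppression and control for it. It is not established for other doses, stresses, readouts or species, but the control is cheap, so include it there too. Run these groups together:

1. The parent receives DEX plus matched DMSO vehicle.
2. The parent receives DEX plus estradiol.
3. The estradiol-inducible line receives DEX plus matched DMSO vehicle.
4. The estradiol-inducible line receives DEX plus estradiol.

Add unstressed groups if you also need to show that DEX induces the markers.

One workable schedule is to spray 30 μM estradiol nine days after germination, apply 15 μM DEX on day 11, and harvest on day 14. This leaves morphology largely normal, apart from DEX-induced yellowing of new leaves, but still suppresses the markers. Continuous estradiol exposure from germination stunts even parental seedlings.

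For each biological replicate, calculate y = Ct(reference) − Ct(marker), then take the group means, y1 to y4. Estradiol's own effect in log2 units is y2 − y1. The construct's effect is (y4 − y3) − (y2 − y1), provided estradiol itself acts equally in both lines on this scale. Test this as the genotype × estradiol interaction in a two-way ANOVA and report its confidence interval. A similar drop in both lines gives no evidence of a transgene effect. A difference includes any effect of activating XVE, which an empty-vector line controls for.

A single line with and without estradiol is still enough to confirm protein induction, and experiments without estradiol, such as comparing constitutive lines with their parent, need no estradiol control. To learn what an induced transgene does to the stress response, put the stressed parent, with and without estradiol, in your first experiment, and judge the transgene by the difference between the two lines' responses.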